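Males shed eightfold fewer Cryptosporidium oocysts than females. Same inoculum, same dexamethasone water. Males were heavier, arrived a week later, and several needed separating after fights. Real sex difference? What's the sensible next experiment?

Possibly, but sex is confounded with three other things, and my first bets are weaker immunosuppression and the separations.

- Heavier mice often drink less per gram, so the same water can deliver less dexamethasone per kilogram.
- Dexamethasone-treated mice of either sex can shed far less when housed alone, for reasons that are unclear. This could explain much of your gap if many males were separated early.
- Later arrival could mean different gut flora, a shorter dexamethasone lead-in or older oocysts.

First, plot shedding against weight and compare separated with still-grouped males. A gap that predates separation argues against housing. Check the dates and any water records, and compare whole shedding curves in case the males simply peaked later.

Then repeat with age-matched mice from one shipment, inoculated in alternating order from one suspension. House both sexes in fours, using males reared together to limit fighting. If single housing is unavoidable, use it for both sexes and first confirm that they shed reliably. Cross sex with dexamethasone route, comparing your usual water against injections by body weight. About three or four cages per group is a reasonable start, subject to your observed variance, with cage included in the analysis. Measure water intake, plasma dexamethasone and terminal ileal burden, and separate mice briefly for timed fecal collections to estimate total oocyst output.

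A gap only on medicated water points to dosing, while no gap suggests housing or shipment. If it persists at comparable dexamethasone exposure, a real sex difference becomes credible.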